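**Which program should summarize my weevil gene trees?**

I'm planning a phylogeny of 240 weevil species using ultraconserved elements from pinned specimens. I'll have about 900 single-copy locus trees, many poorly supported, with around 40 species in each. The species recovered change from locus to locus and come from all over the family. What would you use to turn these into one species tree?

**Best answer**

Most people would reach for hybrid weighted ASTRAL, and with fuller loci so would I. On simulated noisy, discordant genes, it outperforms unweighted ASTRAL-III when a random 20–60% of species are absent. At 80%, though, it slips behind, for reasons nobody has established. Your loci lack about 83%.

ASTRAL-III alone isn't the answer either, since on the very sparsest data its search can overlook good splits and lose many branches. I would do this:

1. Run Asteroid, unweighted ASTER and ASTRAL-III on your original locus trees. Avoid copies reannotated by IQ-TREE, where resolved polytomies can add false branches.
2. If the topologies are identical, report that tree.
3. Otherwise, repeat ASTRAL-III with Asteroid's splits added to its search. A higher quartet score shows that the first search was too restricted, in which case you should keep the new tree.

If you can manage only one program, make it Asteroid. If you can manage all three, finish by labeling every weevil clade they still disagree about as uncertain.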